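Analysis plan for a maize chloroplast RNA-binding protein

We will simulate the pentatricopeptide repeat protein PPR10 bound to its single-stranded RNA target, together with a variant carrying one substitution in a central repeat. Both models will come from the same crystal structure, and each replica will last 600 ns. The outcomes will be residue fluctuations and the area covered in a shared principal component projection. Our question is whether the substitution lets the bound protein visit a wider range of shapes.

Both outcomes increase when a protein loses structure, so solvent choice and structural checks will precede any comparison of variants. We exclude polarizable O3P, which with ff19SB/OL3 disorganizes some proteins in folded RNA complexes within our run length, starting from termini and long loops. We do not presume that PPR10 is among them, but such damage would mimic the effect we seek.

Production will use ff19SB/OL3 in OPC, with matched ff14SB/OL3 replicas in SPC/E for both proteins and ions parameterized for each water. Although our RNA is simple, OPC will not stand alone, because microsecond simulations in it disrupt certain intricate RNA folds and the L1 stalk's protein-RNA interface.

Retention of native protein, interface and any RNA tertiary contacts will be plotted through the final frame. Each protein will be compared with its own SPC/E reference. Sustained losses that recur in OPC alone will be flagged as probable damage and examined visually. We will credit the substitution with broader sampling only for motion that does not depend on those losses.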